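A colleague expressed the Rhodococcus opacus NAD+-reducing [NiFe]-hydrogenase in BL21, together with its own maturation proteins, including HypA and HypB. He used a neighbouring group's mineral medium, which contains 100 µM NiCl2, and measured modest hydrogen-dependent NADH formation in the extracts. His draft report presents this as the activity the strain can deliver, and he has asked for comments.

Titrate the nickel before drawing that conclusion. Run triplicate cultures with 0, 0.3, 1, 5, 25, 100 and 500 µM, record growth and U/mg, and use the smallest addition that achieves top activity. One concentration cannot reveal whether you have too much or too little. Autoinduced Cupriavidus soluble hydrogenase in M9 needs just 1 µM and may lose activity at 25–100 µM, whereas the IPTG-induced regulatory enzyme can benefit from 100 µM even with a permease. Reports are mixed and the cause is unresolved, so your own curve must decide.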